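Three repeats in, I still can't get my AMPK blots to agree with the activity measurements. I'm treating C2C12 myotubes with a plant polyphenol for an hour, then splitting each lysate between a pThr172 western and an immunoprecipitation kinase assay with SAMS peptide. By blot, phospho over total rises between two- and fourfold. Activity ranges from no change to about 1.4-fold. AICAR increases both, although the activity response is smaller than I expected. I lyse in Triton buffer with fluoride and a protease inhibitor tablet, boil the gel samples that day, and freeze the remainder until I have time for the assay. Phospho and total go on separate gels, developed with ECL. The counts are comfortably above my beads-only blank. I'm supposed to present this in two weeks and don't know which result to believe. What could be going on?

My best bet is that AMPK loses phosphate in the lysate you freeze. Your gel samples are boiled that day, while the assay samples face thawing and immunoprecipitation with only fluoride for protection. The weak AICAR response fits.

In order of likelihood, I'd consider these causes:

1. Activity is lost during handling. Use 50 mM fluoride, 5 mM pyrophosphate and 1 mM each of EDTA and EGTA, then immunoprecipitate for two hours at 4°C and assay that day.
2. The assay is outside its linear range, even with good counts. Check that halving lysate or time halves the signal, using 200 µM each of SAMS and ATP, and subtract a no-peptide blank.
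3. The blots exaggerate the change. Separate ECL gels make ratios unreliable, so run a dilution series and measure both signals on one membrane, ideally by fluorescence.
4. You are measuring different pools. The blot sees both α1 and α2, so if your immunoprecipitation is isoform-specific, assay both.

First, take a frozen aliquot through a mock incubation and blot it beside its boiled counterpart. Weaker pThr172 points to handling. Start differentiating cells now for a fresh repeat, and blot your existing samples for phospho-ACC Ser79, which reflects AMPK activity in the cell.

For the talk, report increased Thr172 phosphorylation, claim pathway activation if phospho-ACC agrees, and call the kinase assay preliminary.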